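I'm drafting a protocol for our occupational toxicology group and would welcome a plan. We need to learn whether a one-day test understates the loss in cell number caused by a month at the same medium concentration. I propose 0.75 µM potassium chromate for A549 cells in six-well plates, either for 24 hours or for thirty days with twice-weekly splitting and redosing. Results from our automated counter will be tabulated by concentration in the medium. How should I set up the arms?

A hasty write-up might attribute any extra loss at thirty days to chromium piling up in the cells. Counts cannot show that, and at 1 µM, repeatedly passaged A549 cells actually hold roughly a third as much as they do after one day. That gap matters when a design calls for equal internal levels. Yours specifies the concentration in the medium, so equal dosing is correct, and lowering the short dose would spoil the comparison.

Set up treated and untreated wells for each duration, with at least three independent repeats. Choose a seeding density that keeps the controls below confluence. Split and redose the long arm on fixed days, handling its controls in parallel and logging all counts and split ratios.

Use the same counter settings and viability stain at both endpoints. Divide each treated count by its concurrent control, then compare the one-day and thirty-day ratios with confidence intervals. Describe any difference as an effect of longer exposure at that medium concentration, and run both arms at 0.75 µM.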